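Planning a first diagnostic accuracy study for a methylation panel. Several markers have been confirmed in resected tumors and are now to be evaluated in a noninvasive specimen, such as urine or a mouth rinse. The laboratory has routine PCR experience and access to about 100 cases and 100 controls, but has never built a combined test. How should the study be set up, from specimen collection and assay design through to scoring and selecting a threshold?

I would run a blinded case-control study using quantitative methylation-specific PCR on three or four markers, with a simple scoring rule fixed in advance.

1. Recruit controls from the same clinic, with similar age, smoking history and symptoms, since healthy volunteers flatter specificity. Confirm diagnoses independently.
2. Collect before biopsy or treatment, handling both groups identically. Use about 50 mL of urine with EDTA or a 10 to 20 mL rinse, chill, pellet within four hours and freeze at minus 80 °C.
3. Design amplicons of 70 to 120 bases over the confirmed CpGs, plus a methylation-independent ACTB reference. Reject markers methylated in leukocytes or pilot control specimens. If DNA is scarce and fragmented, as in urine, pilot two assays per CpG island, on different regions and ideally opposite strands. They sample different molecules and can detect different patients. The gain varies, so keep both only if the added cases justify the added false positives, and score the island once, using the stronger signal.
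4. Run duplicates with 10 to 20 ng of converted DNA, including methylated standards, unmethylated DNA and blanks. Mix cases and controls in every batch.
5. Normalize to ACTB and predefine a minimum input, such as 200 copies. Report samples below it as invalid.
6. Call the panel positive if any marker exceeds its cutoff, setting cutoffs jointly for your target specificity, perhaps 90%. Penalized logistic regression is better if several weak signals add up.
7. Cross-validate the whole procedure, including marker and cutoff selection, because a holdout would be too small. Expect confidence intervals of about 6 to 10 points either way.

Report against STARD, and save leftover DNA for repeats. The locked rule will then need an independent cohort.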